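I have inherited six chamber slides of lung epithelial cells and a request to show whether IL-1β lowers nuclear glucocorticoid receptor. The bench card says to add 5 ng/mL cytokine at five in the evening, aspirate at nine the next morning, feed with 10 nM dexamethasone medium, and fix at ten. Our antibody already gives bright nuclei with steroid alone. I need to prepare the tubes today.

Writing out each medium shows me that the nine o'clock aspiration ends the cytokine exposure. I cannot count on the overnight effect lasting until ten, since suppression seems to need both priming and ongoing signaling. I will prepare another tube containing dexamethasone plus 5 ng/mL IL-1β, then split both pretreated and untreated chambers between the two challenge media. Chambers with cytokine throughout should lose around 30% of the steroid-only nuclear signal, while either phase alone should do little. The evidence is narrow, so this layout also checks it in our cells.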